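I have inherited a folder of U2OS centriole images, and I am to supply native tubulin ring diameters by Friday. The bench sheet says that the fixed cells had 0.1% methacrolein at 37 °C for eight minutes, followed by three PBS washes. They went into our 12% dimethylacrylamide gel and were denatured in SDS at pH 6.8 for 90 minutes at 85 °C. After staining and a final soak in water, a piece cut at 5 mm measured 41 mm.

Eight minutes is the entry that matters on this sheet. A separate methacrolein step has a narrow optimum of about 7–10 minutes, beyond which centrioles stop keeping pace with the gel. Had the sheet said twenty minutes, I would expect rings about 15% smaller. Had it said three hours, I would expect to lose about a third and would ask for new samples. These cells were inside the window and went straight into washes, so I can use the ordinary conversion. The gel recipe and denaturation also suit centrioles.

First I need the scale. The piece went from 5 mm to 41 mm, which makes the gel factor 8.2. That was measured after the last soak, so it describes the gel as it was imaged.

Next I will pick about 20 centrioles whose barrels point along the optical axis, and make sure that their tubulin staining is unbroken. I will choose one level along the barrel and keep to it, so that changes in width along the length do not inflate my scatter. At that level I will take the peak-to-peak distance across each ring.

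Then I will divide every distance by 8.2. If a ring comes out at 1,600 nm, its native diameter is about 195 nm. No further adjustment belongs in that calculation.

For routine quality control, I will divide my mean expanded diameter by an independent native value for the same tubulin marker, expecting something close to 8.2. If the folder includes a second, concentric marker, I will also see whether the ratio of the two diameters is preserved.

Friday's table will list the individual diameters, their mean and standard deviation, and the gel factor, with the preparation conditions underneath. I see no reason to repeat the bench work, so I can start measuring today.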